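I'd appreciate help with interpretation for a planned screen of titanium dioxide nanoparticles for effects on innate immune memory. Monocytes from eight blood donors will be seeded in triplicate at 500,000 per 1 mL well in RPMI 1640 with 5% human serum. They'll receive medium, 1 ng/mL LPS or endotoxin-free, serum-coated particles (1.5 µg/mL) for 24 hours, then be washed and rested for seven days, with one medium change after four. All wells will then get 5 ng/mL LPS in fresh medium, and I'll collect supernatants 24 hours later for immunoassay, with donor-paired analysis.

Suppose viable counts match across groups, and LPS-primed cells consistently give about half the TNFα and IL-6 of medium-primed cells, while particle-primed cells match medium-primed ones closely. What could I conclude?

The cytokine you measure has to be made by the surviving cells, released into the final medium and recognised by the assay, so I would follow it in that order, starting with the priming dose.

Your particles could stay suspended and leave with the wash. You offer about 3 pg per cell, and titanium dioxide is dense, insoluble and prone to forming agglomerates that settle onto these phagocytic cells. Some will be lost, but negligible contact over 24 hours is unlikely. This limits the dose your conclusion covers without undermining it.

Could secretion left over from priming masquerade as memory? Early cytokine is consumed, degraded or discarded at the wash, the day-four change and the switch to challenge medium. TNFα and IL-6 production after a small LPS pulse should have largely subsided in a week, and any remainder would add to the reading, whereas you see a halving. For it to hide tolerance in the particle group, it would have to replace the missing amount of both cytokines almost exactly across donors. An unchallenged well would document the baseline, but this explanation is implausible.

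After challenge, secreted cytokine could adsorb to particles and escape the assay, masking an enhanced response. However, you added only 1.5 µg per well, already coated with serum, and what remains is mostly inside cells. Serum protein in the fresh medium outweighs it by roughly a thousandfold or more, so appreciable loss is unlikely. Matching viable counts also exclude cell loss as the reason for the LPS effect.

You could conclude that LPS priming left a tolerant state lasting a week, showing that your system detects memory, while these particles caused no detectable tolerance or training of the TNFα and IL-6 response to LPS. That is a sound negative for this preparation at 1.5 µg/mL, though it does not extend to other doses, challenges or mediators.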